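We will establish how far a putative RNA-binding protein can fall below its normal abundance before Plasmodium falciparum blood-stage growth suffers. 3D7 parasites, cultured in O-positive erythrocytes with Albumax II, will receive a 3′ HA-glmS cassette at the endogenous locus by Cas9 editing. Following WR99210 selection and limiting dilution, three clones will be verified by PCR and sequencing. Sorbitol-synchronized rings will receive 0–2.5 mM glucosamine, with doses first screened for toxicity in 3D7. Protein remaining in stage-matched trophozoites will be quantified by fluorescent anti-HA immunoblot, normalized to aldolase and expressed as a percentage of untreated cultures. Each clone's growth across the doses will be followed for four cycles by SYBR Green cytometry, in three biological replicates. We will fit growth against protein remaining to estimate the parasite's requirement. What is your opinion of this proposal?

The number you want is a fraction of normal abundance, so both the growth measurement and the definition of 100% need to hold.

The growth side looks sound. Glucosamine can be toxic, but your parental screen addresses that. Stage matching limits the chance of mistaking developmental delay for depletion, and fluorescent blotting against aldolase is a reasonable way to compare doses. Four cycles allow modest defects to accumulate. The ribozyme might not deplete the protein enough to impair growth, but that would be evident and would still give a useful bound.

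The reference point is less secure. Untreated edited parasites need not contain the normal amount of protein. Inserting the cassette changes the transcript's 3′ end, the HA tag can alter protein stability, and the parasite's own glucosamine-6-phosphate may drive some cleavage without treatment. Anti-HA cannot reveal the resulting shift because parental 3D7 has no tag. Sequencing will not reveal it either, and all three clones could agree because they carry the same cassette.

For illustration, if editing lowered abundance to 40% of normal and growth faltered at half the untreated signal, you would report a requirement of 50% when the true figure was 20%. Healthy growth without glucosamine would not rule this out, because spare capacity is exactly what you are trying to measure.

I am confident that this uncalibrated baseline puts the threshold at risk, although I cannot predict how large the shift will be for this gene. I would proceed with one addition: measure the protein in each untreated clone against stage-matched parental 3D7, using targeted mass spectrometry of peptides shared by the native and tagged forms. Use those ratios to express your HA measurements as percentages of parental abundance before fitting. Until then, the curve describes tolerance of depletion only relative to the edited line's own starting level.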